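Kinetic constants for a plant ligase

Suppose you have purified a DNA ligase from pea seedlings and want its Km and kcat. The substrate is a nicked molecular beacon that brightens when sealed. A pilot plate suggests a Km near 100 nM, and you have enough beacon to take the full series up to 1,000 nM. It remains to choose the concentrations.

Each rate reflects both sealing and the beacon's response to it. Concentrated beacon can respond late, making an uninhibited enzyme look slow. Therefore, place about eight concentrations between 10 and 225 nM, accepting that twice Km leaves kcat extrapolated. The ceiling may lie near 300 nM, but that figure rests on one beacon, so inspect extra wells at 300, 600 and 1,000 nM for lags or falling rates. Fit the Michaelis–Menten equation safely below any such trouble. Consider substrate inhibition only if product formation also declines on a gel with quencher-free substrate.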